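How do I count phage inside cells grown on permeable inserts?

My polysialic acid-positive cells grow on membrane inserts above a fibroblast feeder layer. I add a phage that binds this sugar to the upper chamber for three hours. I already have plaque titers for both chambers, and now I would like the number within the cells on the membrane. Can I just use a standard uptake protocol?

Most standard protocols call for a cold acid rinse before lysis, which can deform your cells and still leave phage bound to them. Those particles form plaques too, and the outside population can be so large that a small remnant rivals everything inside. Digestion is also unreliable, because capsids often tolerate proteases better than cells do.

Give the phage an excess of its receptor in solution, so that it lets go and can be rinsed away. Set up paired inserts, move them off the feeders, and treat both faces of each membrane.

1. Give them two washes in culture medium.
2. Add medium containing 1 mg/mL polysialic acid, sold as colominic acid sodium salt. Leave for five minutes at 37 °C under 5% CO₂, then repeat twice with fresh solution.
3. Rinse with five changes of PBS. Any inserts for microscopy go into 4% paraformaldehyde now.
4. Lift the remaining cells with a short trypsin treatment, centrifuge for four minutes at 400 × g, and wash twice in PBS.
5. Suspend one pellet per pair in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Vortex for ten seconds, wait an hour at room temperature, and vortex for ten more.
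6. Handle the other pellet alike, but keep it unlysed. Do this in every run.
7. Plate both. Your internal count is the lysed titer minus the unlysed titer.

Unless the unlysed share is small, increase the competitor or incubations before trusting that number.

Experience with this comes from just one phage–cell pairing, so test your inserts. Loading at 4 °C should leave only background after stripping, and fluorescent phage loaded warm should persist only in vesicles. Make sure an hour in lysis buffer spares your phage, too. You will be counting particles that are still infectious, which after three hours may be fewer than entered.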